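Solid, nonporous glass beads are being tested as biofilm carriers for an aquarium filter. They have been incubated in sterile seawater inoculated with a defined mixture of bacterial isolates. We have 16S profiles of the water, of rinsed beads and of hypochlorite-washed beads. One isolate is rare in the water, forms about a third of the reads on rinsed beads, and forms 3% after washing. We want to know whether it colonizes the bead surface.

Begin with the origin of the reads. Let S be a taxon's 16S copies on the outside of a particle and I its copies inside. Rinsed material contains R = S + I. If fractions a and b of those copies remain detectable after bleaching, washed material contains B = aS + bI. Sequencing reports each quantity approximately as a share of all bacterial copies in that sample.

When the particle is a living alga, a small B has several explanations. I may be zero, b may be low if bleach damages internal DNA, or an internal resident may have an extracellular stage that makes S large. Depletion then leaves location unresolved until imaging is done.

These particles are solid glass, and the mixture contains no eukaryotic hosts. Thus I = 0, which gives R = S and B = aS. Every copy belonging to the beads comes from their surface.

Compare rinsed beads with water as usual, and report the enriched isolate as a surface colonizer. Its lower share after washing means that it lost proportionally more detectable DNA than the community overall.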